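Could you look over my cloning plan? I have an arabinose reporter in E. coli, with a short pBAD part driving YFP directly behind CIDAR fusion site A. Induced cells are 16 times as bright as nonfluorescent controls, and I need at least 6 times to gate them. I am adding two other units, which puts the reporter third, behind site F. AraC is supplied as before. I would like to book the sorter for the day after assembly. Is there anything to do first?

Hold the booking until you have measured the reporter behind F. The four-base scar lies in upstream DNA that influences transcription, and pBAD can lose roughly tenfold there despite identical parts. Brightness after an f-fold drop is 1 + (B - 1)/f, so you could end up at 1 + 15/10 = 2.5 times background.

The easiest solution is to leave the reporter behind A and place the new units after it. If you cannot, avoid simply designing a neutral spacer, since those behave unpredictably. Screen for one instead.

1. Measure each junction you might use, and work in the worst.
2. Put 36 random bases between scar and promoter by inverse PCR, using two 5'-phosphorylated primers with 18 degenerate bases each. Digest with DpnI and ligate the blunt ends.
3. Run about two 96-well plates through the cytometer, induced and uninduced, with AraC present.
4. Retest and sequence clones whose geometric means match your original reporter in both states.

Keep the chosen spacer and promoter together, and verify the finished plasmid, because polymerase can reach beyond the spacer.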